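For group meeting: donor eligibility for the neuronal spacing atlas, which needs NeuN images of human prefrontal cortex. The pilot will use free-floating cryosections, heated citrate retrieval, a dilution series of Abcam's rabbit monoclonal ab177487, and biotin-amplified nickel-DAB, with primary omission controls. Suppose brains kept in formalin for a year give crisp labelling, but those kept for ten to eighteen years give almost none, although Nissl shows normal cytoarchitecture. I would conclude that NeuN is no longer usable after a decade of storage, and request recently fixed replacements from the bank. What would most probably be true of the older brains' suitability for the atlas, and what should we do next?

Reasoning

Normal Nissl staining says the neurons are still there, and crisp labelling at one year says the antibody and detection chemistry work. The dilution series makes a simple concentration problem unlikely, while primary omission only tells you about background. Postmortem delay could weaken NeuN, but it would have to track storage time closely to explain the whole pattern.

What strikes me is that an identical protocol isn't an equally fair test of both groups. Years of additional formalin exposure increase crosslinking and chemical modification, so citrate retrieval that is ample at one year may be inadequate at fifteen. You are also probing with a monoclonal, which reports on a single epitope. If that site is masked or altered, neither more antibody nor biotin amplification will necessarily help, even though the protein remains detectable by another reagent. Results differ between labs, however, on whether changing antibody recovers NeuN after years in formalin. Irreversible damage is possible, especially if the formalin became acidic, but this pilot can't distinguish it from the failure of one antibody and retrieval pairing.

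Replacing donors has a cost too, since it shrinks the eligible pool and may change its composition on the strength of that one pairing.

I think it more likely than not that many of the older brains are still usable, although I can't promise complete recovery. I'd hold the replacement request and run a small rescue comparison on adjacent sections, testing your antibody and a different NeuN antibody, preferably a polyclonal, with both citrate and Tris-EDTA at pH 9, alongside a one-year brain. Because missed neurons would inflate your spacing estimates, judge success by whether NeuN counts relative to Nissl neuron counts match those in the recent tissue. Replace only the donors that still fall short.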